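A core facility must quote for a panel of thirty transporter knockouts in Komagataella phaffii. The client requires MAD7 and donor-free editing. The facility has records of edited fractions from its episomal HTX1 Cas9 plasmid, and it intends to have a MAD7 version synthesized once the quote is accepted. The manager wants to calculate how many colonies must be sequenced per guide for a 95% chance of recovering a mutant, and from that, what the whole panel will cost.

Most people would take the Cas9 edited fraction, assume that a similar MAD7 plasmid will match it, and budget a handful of colonies per gene. The derivation shows why that is unsafe.

If each colony is independently edited with probability p, all n colonies are unedited with probability (1 − p)^n. Requiring this to be at most 0.05 gives n ≥ ln(0.05)/ln(1 − p). That means four colonies at p = 0.6, but 74 at p = 0.04.

The value of p depends on how much nuclease is made and reaches the nucleus, so it belongs to a particular coding sequence and nuclear localization signal. Copying Cas9's human codons and SV40 signal usually puts MAD7 near the expensive end. The host's Set7 signal generally raises editing greatly, yet different human optimizations still vary severalfold. The construct must therefore be settled before the price.

1. Order full-length MAD7 without its stop codon, followed in frame by the Set7 signal and a stop codon, with no SV40.
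2. Copy a human-optimized sequence validated with Set7 exactly, and forbid vendor changes. Otherwise, compare several versions or use the developer's E. coli-optimized gene.
3. Use the developer's E. coli guide scaffold, although this matters less.
4. Target GUT1, score 40–70 random colonies for poor growth on glycerol, and sequence several. If editing is low, reconsider the gene and signal along with the guide. Suspect toxicity if transformants are scarce relative to empty vector.
5. Calculate a provisional n from the measured p. Treat it as optimistic, because the design guidance comes from one locus and vector, and other genes often edit less well.
6. Measure p at a few transporters and revise n. Budget g guides per gene, allowing about six for difficult ones, since many MAD7 guides fail outright.

The quote should cover the pilot, 30 × g constructs, and up to 30 × g × n sequencing reactions. The 95% assurance applies only to guides that work at the assumed rate, so do not promise all thirty knockouts.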